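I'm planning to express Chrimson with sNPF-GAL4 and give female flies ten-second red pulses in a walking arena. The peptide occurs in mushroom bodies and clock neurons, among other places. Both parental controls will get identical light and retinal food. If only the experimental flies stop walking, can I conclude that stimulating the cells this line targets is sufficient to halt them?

The obvious concern is that light itself stops flies, but your illuminated controls cover that. Your plan also resembles those in which a tool reaches only part of a population, so that the remainder's role gets wrongly dismissed. That gap may well be present: one sNPF-GAL4 line visibly labels about zero s-LNv and LNd clock neurons per female hemisphere, and under 0.5 each in males, although peptide maps give four and two.

But to mislead you, it would need a claim about the missed cells, or about an effect failing to appear. Yours is a positive result about whichever cells express Chrimson, and missed neurons cannot undo it. So yes, run the pulses as planned and report that stimulating sNPF-GAL4 cells suffices to stop walking.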